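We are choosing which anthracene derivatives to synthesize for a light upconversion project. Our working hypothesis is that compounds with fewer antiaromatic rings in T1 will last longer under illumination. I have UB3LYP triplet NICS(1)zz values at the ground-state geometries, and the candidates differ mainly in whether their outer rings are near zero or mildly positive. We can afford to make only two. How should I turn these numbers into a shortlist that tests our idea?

Secure the ring counts first, because your candidates may all have the same count. In small acenes, UB3LYP shifts T1 NICS(1)zz upward by roughly 10–30 ppm compared with full π-space CASSCF, even when ⟨S²⟩ looks ideal. Your mildly positive rings could well be nonaromatic.

1. Wherever you can afford it, run state-optimized CASSCF-GIAO in Dalton on the ground-state geometry, with the entire valence π system active. This captures nondynamic correlation and matters most. The parent's (14,14) space is manageable with 6-311G(d), although conjugated substituents enlarge it.

2. Confirm the state from its symmetry and dominant configurations, as the CASSCF energy order can be wrong.

3. Put a probe 1 Å over each ring center, align z with the ring normal, and take −σzz. Include just the orbital part, so the result is comparable with ground-state values.

4. Count distinctly positive rings as antiaromatic. Those within a few ppm of zero are nonaromatic, and distinctly negative ones are aromatic. Ordinary benzene is about −27 ppm.

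5. For candidates too large for CASSCF, pair UB3LYP-GIAO with UHF-GIAO using identical coordinates and basis. UHF's error usually points the other way. Trust labels they share, and record modest values that straddle zero as probably nonaromatic, giving both numbers. The true value need not lie between them.

6. Verify that nonaromatic rings also have isotropic NICS(0) and NICS(1) close to zero. Skip NICS(0)zz, which can be large and positive for them. If doubt remains, map the isotropic shielding. A strongly antiaromatic ring is deshielded inside, with its bond shielding diminished and pushed outward.

Then choose two compounds whose counts still differ. If none do, this set cannot test your hypothesis by ring count.

Avoid a blanket correction, since the evidence covers few molecules at unrelaxed geometries and CASSCF leaves out dynamic correlation. Also, these assignments do not describe your emitting singlet, whose magnetic character can be entirely different.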